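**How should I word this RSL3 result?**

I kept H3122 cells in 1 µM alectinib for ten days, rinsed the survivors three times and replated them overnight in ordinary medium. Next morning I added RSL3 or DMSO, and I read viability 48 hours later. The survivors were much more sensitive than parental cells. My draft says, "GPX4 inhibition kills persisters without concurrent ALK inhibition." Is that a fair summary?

**Best answer:** That sentence needs a phospho-ALK blot. ALK can remain suppressed a day after alectinib is removed, so your RSL3 wells may effectively be receiving a combination. Evidence on recovery time is thin, so measure it in your cells.

Repeat your exact rinsing and replating, and collect lysates on days 0, 1, 3, 7 and 15, plus at dosing and readout. Include parental cells and persisters kept on alectinib. With r as phospho-ALK divided by total ALK, calculate:

Recovery = (r_washed − r_on-drug)/(r_parental − r_on-drug)

Phospho-ERK and phospho-AKT cannot stand in, because EGFR/HER3 signalling can restore them while ALK stays off.

As soon as recovery approaches 1, test RSL3 with and without alectinib. Recheck alectinib tolerance too, since it fades off drug. Killing by RSL3 alone in tolerant cells with active ALK supports your claim. If tolerance and RSL3 sensitivity disappear together, the question stays open.

For now, write "sensitive in inhibitor-free medium one day after washout," and add that ALK suppression may persist.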